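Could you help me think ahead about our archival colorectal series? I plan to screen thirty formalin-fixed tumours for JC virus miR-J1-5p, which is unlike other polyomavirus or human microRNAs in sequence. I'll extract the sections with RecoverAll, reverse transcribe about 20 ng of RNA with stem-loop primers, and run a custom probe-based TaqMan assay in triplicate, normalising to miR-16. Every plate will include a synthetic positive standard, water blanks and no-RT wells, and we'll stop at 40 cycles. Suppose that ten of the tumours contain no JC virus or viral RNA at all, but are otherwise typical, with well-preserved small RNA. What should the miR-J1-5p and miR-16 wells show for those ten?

A false result with apparently perfect controls would most plausibly be a viral signal in a virus-free tumour. Working backwards, it would have to come from something present in tumour RNA but absent from water, and dependent on reverse transcription.

One candidate is mispriming on human RNA, including fragments generated by fixation. Neither water nor no-RT wells would reveal this. However, an unrelated fragment would need to be captured by the stem-loop primer, extended by the forward primer and recognised by the probe. Convincing cross-reaction usually requires a closely related sequence, and this target has none among human or other polyomavirus microRNAs. With only 20 ng of input, an occasional very late signal is possible, but consistent amplification is unlikely.

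The other candidate is carryover from a positive block during sectioning or extraction, before the water blanks enter the workflow. A trace of tissue would have to carry enough of a probably scarce microRNA to remain detectable in the small fraction of extract assayed. Fresh blades and ordinary separation of samples make that unlikely too.

The ten tumours should therefore show no miR-J1-5p amplification by 40 cycles, apart from perhaps an isolated late well that does not repeat. Their miR-16 should amplify strongly, roughly in the low to middle twenties of Ct, much as in the other tumours. They should be reported as not detected with adequate RNA, without substituting a Ct of 40 to calculate an expression level.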